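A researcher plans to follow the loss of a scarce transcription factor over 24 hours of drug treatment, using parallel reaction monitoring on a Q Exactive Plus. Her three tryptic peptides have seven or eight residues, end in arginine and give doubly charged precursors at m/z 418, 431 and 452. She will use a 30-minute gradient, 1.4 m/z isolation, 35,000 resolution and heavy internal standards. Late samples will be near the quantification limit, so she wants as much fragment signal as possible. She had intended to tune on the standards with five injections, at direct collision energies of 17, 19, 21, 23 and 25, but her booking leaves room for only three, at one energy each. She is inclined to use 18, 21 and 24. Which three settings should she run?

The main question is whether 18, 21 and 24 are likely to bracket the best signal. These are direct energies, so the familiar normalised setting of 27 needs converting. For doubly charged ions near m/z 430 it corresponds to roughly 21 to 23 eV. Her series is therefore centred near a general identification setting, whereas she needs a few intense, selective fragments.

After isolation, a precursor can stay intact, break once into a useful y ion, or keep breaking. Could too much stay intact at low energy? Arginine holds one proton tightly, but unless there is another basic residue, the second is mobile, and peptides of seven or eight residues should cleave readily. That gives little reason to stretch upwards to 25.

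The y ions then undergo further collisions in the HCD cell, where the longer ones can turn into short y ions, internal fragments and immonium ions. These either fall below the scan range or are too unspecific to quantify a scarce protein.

Her best setting is therefore roughly where breaking more precursor stops repaying the loss of long y ions. What I need is the energy at which that happens, and neither mass nor charge lets me calculate it. The argument so far would fit an optimum in the high teens as comfortably as a much lower one.

Here I have to rely on what has been found experimentally. For doubly charged peptides of this size ending in arginine, a Q Exactive Plus usually gives the most fragment signal at direct energies of 10 to 12, at or just above its minimum. Trimming a few units from her series would still leave it on the falling side of the curve.

She should run 10, 12 and 15, and choose each peptide's energy from the absolute summed area of the y ions she will quantify. The heavy standards fragment like the endogenous peptides, so the choice will transfer. I am fairly confident of the range, though it is a narrowly tested rule with exceptions. A peptide still gaining signal at 15, with plenty of precursor left, would show itself to be one, and she should use 15 for it as the best measured setting.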